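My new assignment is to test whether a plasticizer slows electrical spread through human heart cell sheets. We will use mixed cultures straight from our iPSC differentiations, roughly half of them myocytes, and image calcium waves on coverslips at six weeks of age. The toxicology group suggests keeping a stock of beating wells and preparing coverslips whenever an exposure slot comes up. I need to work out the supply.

Getting the cells onto their final coverslips between days 12 and 18 comes before everything else. Beyond about day 20, these mixed cultures can lose much of their ability to form a continuous sheet after dissociation. The resulting clusters conduct slowly and drop beats, which is just what I would score as toxicity. I cannot count on extra recovery to repair that.

So our stock must consist of finished coverslips. I will seed every batch on day 16 and maintain it in place until day 42. If a slot opens early, I must still allow 10 days after seeding. Vehicle and exposed groups will share both their transfer day and their recording age.

Before dosing, I want each sheet to follow every stimulus at 60 and 100 bpm with an intact wavefront. I will also keep undissociated siblings as references for speed and fastest capture.

Few lines have been examined, and the cause of the age effect is unknown. My pilot will compare transfers on days 14, 18 and 24, all imaged at six weeks.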